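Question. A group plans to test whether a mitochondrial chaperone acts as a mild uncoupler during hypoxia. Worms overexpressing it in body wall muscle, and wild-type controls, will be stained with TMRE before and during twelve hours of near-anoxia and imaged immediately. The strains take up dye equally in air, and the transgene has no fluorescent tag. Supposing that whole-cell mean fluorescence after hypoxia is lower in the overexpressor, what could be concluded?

Model answer. A built-in difference in dye loading is the standard alternative, but equal uptake in air argues against it.

More important, the manipulation could change what is available to be stained, as well as the quantity that the stain is meant to report. When a reading has two sources, reducing either one lowers it. The apparently abnormal group may simply have less of a contribution that inflates the control.

After hypoxia, TMRE labels both polarized mitochondria and mitochondrial protein aggregates, and wild-type controls form those aggregates too. A chaperone might well reduce their number. The overexpressor could then be dimmer with the same potential, or even a better preserved one, and less aggregation would be misreported as uncoupling. The basis of the aggregate staining is unknown, so it cannot be read as potential. The result would establish only that the muscle has less TMRE fluorescence.

To distinguish the explanations, exclude the puncta and quantify them independently. Use unsaturated, background-subtracted slices and an inclusive mitochondrial mask. Identify compact, locally bright spots with identical settings in both strains, expand them by about one optical resolution width, and remove them. Report the remaining median per worm, normalized to same-day normoxic controls, together with puncta per field and the excluded area fraction. Verify that FCCP collapses the retained signal. A difference that persists across detection settings would support lower potential, though not uncoupling specifically. One that disappears, with fewer puncta in the overexpressor, would point to reduced aggregation.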